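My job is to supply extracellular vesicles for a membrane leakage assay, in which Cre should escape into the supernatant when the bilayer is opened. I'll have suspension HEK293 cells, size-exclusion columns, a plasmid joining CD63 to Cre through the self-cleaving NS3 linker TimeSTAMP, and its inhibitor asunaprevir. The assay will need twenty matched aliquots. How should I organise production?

Two events have to happen in order: the cargo must travel in attached, and then come loose. It's tempting to enforce that order by holding back the second until I've purified the container. Yet being able to stop a reaction doesn't mean I can start it again somewhere else, and if I can't, I am left with the intermediate.

Here the intermediate is membrane-bound CD63–Cre. It would stay with the membranes even after they were opened, so leaky vesicles would score as intact. And this construct does stall. Vesicles made in asunaprevir contain barely any free Cre after washing, or after three days at 22 or 37 °C. Trapped drug is conceivable, but drug-free vesicles don't cleave further either, so the cause remains open.

Could I skip the anchor? No, unanchored Cre doesn't load detectably. Fortunately the uninhibited linker appears slow enough to let some fusion be sorted before it is cut.

So I'll produce without asunaprevir, harvest about 48 hours after transfection, purify and aliquot, regarding the free fraction as final. One small culture in 3 µM drug will provide an uncleaved reference. I'll blot equal particle numbers for free Cre near 38 kDa and fusion near 100 kDa. If there's too little free Cre for the assay, I'll reclone with the Synechocystis DnaB mini-intein carrying C1A and S155D, and make a fresh batch.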